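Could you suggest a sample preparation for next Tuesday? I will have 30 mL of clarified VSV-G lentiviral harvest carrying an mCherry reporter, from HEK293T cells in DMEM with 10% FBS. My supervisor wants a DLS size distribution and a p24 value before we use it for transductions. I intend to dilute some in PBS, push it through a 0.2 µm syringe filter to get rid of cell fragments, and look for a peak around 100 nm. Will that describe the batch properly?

Take the size reading and the p24 sample before any 0.2 µm filtration. Vector grown this way clusters, so expect a peak near 400-500 nm. Your filter would remove that peak along with about half the p24.

To establish what the peak contains, prepare two tubes using prefiltered, calcium-free PBS just below pH 7.4. In one, mix 100 µL of harvest with 900 µL of PBS. In the other, mix 100 µL of harvest, 90 µL of FBS and 810 µL of PBS, giving 10% serum overall. The clusters persist in the first tube, but disperse in the second, where there is much more serum protein per virion.

Make matching blanks from virus-free medium. Read everything promptly, filter, and read again without changing attenuation or measurement position. Serum scatters too, so follow the signal above its blank.

Keep the serum dilution for this test, since it transduces HEK293T cells severalfold less well than harvest diluted without serum. If the large peak vanishes with serum and the signal survives filtration, report it as clustered vector and give your supervisor the unfiltered distribution.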